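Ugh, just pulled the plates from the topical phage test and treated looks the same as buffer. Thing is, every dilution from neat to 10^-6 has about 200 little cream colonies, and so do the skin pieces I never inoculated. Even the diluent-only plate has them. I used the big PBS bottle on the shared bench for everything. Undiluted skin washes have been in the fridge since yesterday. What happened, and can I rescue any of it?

The shared PBS is almost certainly contaminated. Bacteria from the skin would fall tenfold with each dilution, whereas a constant count, even without sample, comes from the diluent. If you plated 100 µL, it holds about 2,000 CFU/mL. Set the bottle aside, warn the other users, and confirm by plating it beside fresh PBS and an unopened plate.

These plates can't tell you whether the phage worked. The washes contain the same PBS, but are worth replating today:

- Dilute in fresh sterile buffer and use agar that selects for your strain, ideally through a resistance marker. Plate the bad PBS and your pure strain too, to check the selection.
- Pellet and rinse the cells first to reduce killing by free phage on the plate.
- If you have no selection, try chromogenic agar to tell the two apart.

Treat rescued counts as provisional, because phage can keep adsorbing in the fridge and exaggerate killing. Also, your buffer-treated neat plates should have had target colonies well above that background. If replating finds few, check the inoculum and your recovery from skin.

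Repeat the experiment for reportable numbers, using single-use PBS aliquots and remaking any phage dilutions or inocula that touched that bottle.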